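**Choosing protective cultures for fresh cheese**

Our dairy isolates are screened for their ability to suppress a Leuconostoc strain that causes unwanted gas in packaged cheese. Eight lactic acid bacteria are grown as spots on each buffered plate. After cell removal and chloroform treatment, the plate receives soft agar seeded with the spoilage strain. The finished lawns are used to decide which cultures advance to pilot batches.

1. Circle each spot before removing it, mark where you pour, and avoid swirling. Liquid agar may spread a poorly diffusing peptide over the surface, so real inhibition can appear as smears or separate patches far from its maker.
2. Examine the entire lawn, noting clear circles, smears, and patches separately. Accepting only neat halos could exclude a useful culture.
3. Never award a patch to the closest culture, and withhold judgment on any circle that a smear crosses. An inactive strain may simply lie downstream.
4. Above all, rerun candidates singly beside a culture-free plate, taking all eight when the origin is doubtful. Advance those that inhibit again, in whatever pattern, because no neighbor can now be responsible.
5. Vary the pouring direction between replicates. The evidence for displacement is thin and comes from Bacteroides, so check whether your smears track the flow. Comparable gaps without cultures point to defective overlays.
6. Compare potency with about 5 µl of serial peptide dilutions on hardened overlays, since smear length does not measure strength. Include a solvent control, because mild acid alone can inhibit.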